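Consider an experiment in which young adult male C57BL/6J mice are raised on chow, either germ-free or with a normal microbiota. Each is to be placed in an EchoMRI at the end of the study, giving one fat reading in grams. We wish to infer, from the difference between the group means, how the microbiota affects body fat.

Germ-free fat readings fall inconsistently, sometimes by half, after death and caecum removal. Assume, as is likely but unproven, that a variable fraction k of caecal mass C registers as fat:

reading = true fat + kC.

Then:

group difference in readings = true difference + difference in mean kC.

C is about 3 g in germ-free mice and normally 0.5 g, so the last term need not cancel. Because k varies, weighing C cannot recover it. Excised fat contains no caecal contents, eliminating that term. Therefore, have one person remove the caecum and another, blinded, weigh anatomically defined fat depots, and compare those as an adiposity index.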